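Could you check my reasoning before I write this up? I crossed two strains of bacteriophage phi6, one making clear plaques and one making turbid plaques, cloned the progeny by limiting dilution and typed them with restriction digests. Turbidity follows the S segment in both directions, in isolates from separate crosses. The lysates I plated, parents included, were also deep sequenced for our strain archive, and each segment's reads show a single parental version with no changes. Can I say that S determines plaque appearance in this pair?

Yes, you can make that assignment with the data you have.

A digest-based map becomes doubtful when nobody has looked more closely at the stocks. Limiting dilution can start a culture from several particles, and a digest can overlook the second parent's copy of a segment. Digests also miss most mutations, any of which might cause the trait. In that position, you would need to sequence the tested stocks and retest purified subclones.

Your archive sequencing already answers these concerns, because it was done on the very lysates you plated and on their actual parents. The reads show one unchanged version of each segment, and the trait follows S through reciprocal exchanges and separate crosses. Another round of purification would add little.

Go ahead and tabulate the origin of L, M and S beside plaque appearance for each isolate. Point out the isolates that exclude L and M, cite the sequence data, and state that S determines the difference between these two strains under your plating conditions.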